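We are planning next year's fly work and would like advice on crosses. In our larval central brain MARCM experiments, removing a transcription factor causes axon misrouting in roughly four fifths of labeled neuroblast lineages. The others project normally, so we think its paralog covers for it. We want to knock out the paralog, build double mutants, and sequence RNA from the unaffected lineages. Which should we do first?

First establish that the unaffected lineages are mutant, because all three projects depend on it. A neuroblast can stop expressing tub-GAL80 while keeping the transgene, and its descendants inherit that state. They express GFP yet remain heterozygous. This could account for a fifth of your clones, in which case you would be sequencing cells that still have the factor.

1. Repeat the cross with a GAL4-independent marker distal to the FRT on the GAL80 arm. Unlike an antibody, it separates heterozygotes from true mutants with leftover protein.
2. Leave some siblings unshocked, keeping everything else equal. Their neuroblast clones per lobe, divided by the induced value, approximate the false fraction. Include lobes without clones. Rates differ among insertions, so you need your own figure.
3. Record marker status blind to axon routing, then recalculate misrouting among marker-negative clones and report the exclusions.

If the normal projections belong to marker-positive lineages, they offer no reason to pursue the paralog. If verified mutants still project normally, redundancy becomes worth testing, alongside perdurance and chance.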